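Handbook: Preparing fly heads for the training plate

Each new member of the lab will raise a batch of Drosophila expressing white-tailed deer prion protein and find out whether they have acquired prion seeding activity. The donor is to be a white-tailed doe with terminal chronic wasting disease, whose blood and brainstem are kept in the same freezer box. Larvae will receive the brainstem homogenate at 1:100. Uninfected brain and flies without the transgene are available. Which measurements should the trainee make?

Most people would start by testing the heads with RT-QuIC, the amplification assay for prion seeds, and here that is correct. It misleads when these flies eat infected deer blood, which hastens climbing loss and death while their heads test negative. Extremely dilute brain can do the same. These larvae get terminal brain at 1:100, and fly heads detect such material down to roughly a ten-billion-fold dilution.

1. Add 250 microlitres of the diluted homogenate to food holding third-instar larvae, so that they take it up as they feed.
2. Give other vials uninfected brain or buffer, which will reveal any background signal.
3. Treat flies lacking the transgene identically, to distinguish new seeding from leftover inoculum.
4. Transfer emerging adults to clean food at 25 °C, which ends their exposure.
5. Collect heads at 40 days, allowing time for seeds to accumulate, and run all groups together.

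The exercise needs no climbing or survival measurements. With clean controls, record a positive reaction as acquired seeding activity.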